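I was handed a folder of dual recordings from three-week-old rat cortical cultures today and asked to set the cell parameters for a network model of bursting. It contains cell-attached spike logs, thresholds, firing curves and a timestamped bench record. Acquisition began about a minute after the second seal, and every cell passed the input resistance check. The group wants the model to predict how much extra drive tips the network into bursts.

That one-minute gap worries me. Sealing mechanically starts a calcium wave, and responding neighbors would still have had thresholds a couple of millivolts low and evoked firing about a quarter high. If I fit those values, my network may burst too easily. Passing the resistance check tells me nothing here, and bath solution in the pipette would not have helped.

I will calculate each sweep's time since the latest approach, counting failed ones, and fit only data taken at least 5 minutes later, preferably 10. The early cell-attached logs go too, although that is a precaution, since the effect is known from neighbors.

If little survives, I will request new recordings with low approach pressure and a uniform 10-minute wait, followed by spontaneous logging and then steps. Recovery is only loosely pinned down, so I also want pilot steps before the second approach and about 2, 5 and 10 minutes after sealing. I will check that cells which slowly depolarized during the approach regain their own baselines, and that spike counts per minute settle.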